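A hasty reader sees a very old patient's lung score drop under a new reference and diagnoses disease. But that reference, pooled across ancestries, expects surprisingly large lungs in old age. Groups with larger volumes dominate its oldest data, and the curve probably absorbs this. In general, a trend can reflect who contributes at each point.

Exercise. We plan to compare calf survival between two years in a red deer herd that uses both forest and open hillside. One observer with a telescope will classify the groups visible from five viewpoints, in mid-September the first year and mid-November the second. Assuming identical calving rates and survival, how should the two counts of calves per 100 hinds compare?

Solution. Only visible individuals contribute, and they are observed at different seasons. If one class becomes more visible, the result moves toward that class. Date here corresponds to age in the lung curve, and hinds with and without calves correspond to the ancestry groups.

Deaths alone would lower the November ratio, but mothers emerging from cover could cancel or reverse the fall, suggesting better survival where nothing changed. The direction cannot be promised. Caribou ratios can rise across autumn despite continuing calf deaths, possibly because mothers join conspicuous groups later than other cows. That is grounds for checking red deer, and for refusing to assume that the later count is an underestimate.

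Match the dates if possible. Otherwise, use past local counts to fit ratio against day and year, separating periods of growth and decline. With daily slope b, calculate adjusted ratio = observed ratio − b × (survey day − reference day). Do this at both confidence limits of b too, and allow for sampling error before declaring the years different.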